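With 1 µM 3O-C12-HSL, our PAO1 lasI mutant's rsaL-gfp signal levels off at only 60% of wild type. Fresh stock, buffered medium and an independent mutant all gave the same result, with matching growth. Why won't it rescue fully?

My best bet is that a single 1 µM dose doesn't saturate your reporter or match what your wild type sees. PAO1 can reach several micromolar and makes signal continuously, and GFP can level off over time even at a submaximal dose. I'd consider these causes, in order:

1. The dose is too low. Sensitivity varies widely, and 1 µM is plenty in some setups, so check yours. Titrate in roughly threefold steps from 1 nM to 20 µM with matched solvent and a solvent-only control, and confirm that the top doses give the same response. If the plateau climbs to wild type, simply use the lowest dose that gets there.

2. The signal is being consumed. Buffering slows chemical hydrolysis, but doesn't stop acylases such as PvdQ and QuiP. Suspect this if the curves rise together before the mutant stalls, and top up every one to two hours.

3. The comparison is inflated by background. Wild type can make more pyoverdine than a lasI mutant, and it bleeds into GFP readings. Subtract a reporterless control for each strain, or wash cells into PBS before reading.

You can separate these on one plate by running the titration, a repeatedly dosed 1 µM culture and the reporterless controls. Include wild type with 10 µM too, so you can compare both strains at saturation.

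If the gap survives, use cytometry to see whether all cells are dimmer or some are off, and check for reporter loss by selective plating. Then complement with single-copy lasI under its own promoter. Failure to rescue would point to the parent background or construction, especially since rsaL neighbours lasI and two mutants can share the same design flaw.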